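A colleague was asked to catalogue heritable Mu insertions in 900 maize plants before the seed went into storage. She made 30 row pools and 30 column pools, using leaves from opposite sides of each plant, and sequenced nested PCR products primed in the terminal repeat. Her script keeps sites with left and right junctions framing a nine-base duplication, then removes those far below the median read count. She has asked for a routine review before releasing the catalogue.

Replace both filters with detection in one row and one column, accepting reads from either end. Every junction has its own repeat variant and flank, and PCR compounds their effects. Real insertions can differ hundreds of times in count, and a substantial minority may show just one end even at high depth. Her script discards these. Each insertion does, however, amplify similarly in different pools, which makes replication the useful test.

The rerun should go as follows.

1. Confirm that the axes used opposite leaves throughout, since shared tissue lets somatic sectors appear in both. Prefer transposition-inactive plants in future grids.
2. Check each read for transposon bases beyond the primer, and require its alignment to begin near the junction.
3. Keep reads with up to four equally good alignments. Choose each insertion's best-supported location and flag ties.
4. Move reverse-read starts eight bases left and add the two ends together. A second junction is optional support.
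5. Merge positions within about three bases only if they share pools, because separate insertions can be one base apart.
6. Multiply each count by the mean pool total divided by its own pool's total.
7. Set a low floor from background in unrelated pools, regardless of how abundant other insertions are.
8. Call sites above it in exactly one row and one column. Do not insist on twofold agreement, as tenfold gaps occur.
9. Label single-axis sites probably somatic and ubiquitous sites ancestral. Those in several rows and columns are shared germinal insertions that need genotyping to assign.

Before release, she should check that row and column counts correlate and that calls spread evenly across pools. Clusters of single-axis sites suggest active plants, so calls where those pools cross deserve scrutiny. End bias depends on protocol, and she can measure hers among two-axis calls. Finally, she should test progeny, including weak and one-ended calls, because the grid only implies inheritance.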